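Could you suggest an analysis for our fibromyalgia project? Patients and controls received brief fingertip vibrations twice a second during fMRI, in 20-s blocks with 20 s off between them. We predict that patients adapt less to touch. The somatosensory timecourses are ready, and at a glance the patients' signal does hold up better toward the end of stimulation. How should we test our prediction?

Most people would first divide the late response by the early one. However, every vibration leaves an undershoot that eats into the responses after it, so the late signal is affected far more. Patients with smaller undershoots would score higher without adapting any differently. I would build the plan around the post-block offset.

First, verify recovery at −4 to 0 s and use that as your percent-change baseline. Obtain individual transient (4–6 s), sustained (12–20 s) and offset (26–30 s) averages, checking the timing with groups combined. Avoid 8–12 s as your early window, because undershoot may already be present.

Next, compare groups on those three values and on sustained minus transient. Unless offsets are clearly alike, rerun the sustained comparison in patients and controls matched on offset. Add the regression sustained ~ group + transient + offset.

Your prediction gains credibility if patients remain higher when confidence intervals indicate similar transients and offsets. Unequal transients may reflect gain. Report the unadjusted results too, because adjustment can remove a true effect that shares its cause with the undershoot.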